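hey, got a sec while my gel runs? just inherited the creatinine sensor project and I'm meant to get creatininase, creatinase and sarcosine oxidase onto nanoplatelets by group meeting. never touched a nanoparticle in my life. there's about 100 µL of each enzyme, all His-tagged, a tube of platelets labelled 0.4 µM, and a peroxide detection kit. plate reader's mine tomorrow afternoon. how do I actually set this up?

Sure! You mostly just mix them, since His tags bind directly to zinc-rich surfaces. Check first that your platelets are water-dispersible and ZnS-coated or otherwise made for His binding, and get the enzyme concentrations by A280. Then I'd start here:

- Use 50 mM HEPES or phosphate, pH 7.5 to 8. Desalt away imidazole or EDTA, which hinder binding, and azide or DTT, which upset peroxide kits.
- Today, test the kit with peroxide, then the free enzymes with creatinine. If there's no signal, try sarcosine, then creatine, to find the failing step.
- For 200 µL, start with buffer and 10 µL platelets (20 nM). Add creatininase to 40 nM, then creatinase (usually the slowest) to 200 nM, then oxidase to 100 nM, mixing gently and waiting 10 minutes between them. Leave dark at 4 °C for two hours or overnight.
- Make a second tube with the enzymes premixed and platelets added last. Multimeric enzymes bridge platelets into clusters, and adding them in pathway order can speed the cascade, probably by setting which become neighbors. That doesn't hold everywhere, so compare both and keep the faster.
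- Per well, combine 25 µL assembly, 50 µL kit reagent and finally 25 µL creatinine (0 to 200 µM final). Read every minute for an hour.
- Run triplicates, including identical enzymes without platelets, platelets alone, and peroxide standards with and without platelets, since they can distort the signal.

If the assembly visibly settles, try it more dilute, and never freeze the platelets. For group meeting, plot initial rate against creatinine for bound and free enzymes. Even matching curves are a decent start, and an agarose gel shift can confirm binding.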